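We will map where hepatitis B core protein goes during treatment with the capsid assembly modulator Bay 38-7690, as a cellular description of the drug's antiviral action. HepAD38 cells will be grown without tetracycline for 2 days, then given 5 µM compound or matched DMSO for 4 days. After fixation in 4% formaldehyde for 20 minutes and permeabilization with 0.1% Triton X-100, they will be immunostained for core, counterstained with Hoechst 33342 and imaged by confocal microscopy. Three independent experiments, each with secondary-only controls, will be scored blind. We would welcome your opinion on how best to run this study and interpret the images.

The straightforward reading is that a reproducible difference in core staining between treated and DMSO cells shows where the drug sends the protein. Bay 38-7690 is a heteroaryldihydropyrimidine, a class that misdirects capsid assembly. I would expect fairly diffuse or finely granular staining in controls to give way to larger, brighter foci, probably most prominent in the nucleus. Two days of induction followed by four of treatment allows ample time for this, and the fixation and permeabilization give access to both nucleus and cytoplasm.

What could undo that reading is the antibody, because the drug changes the structure being stained. An antibody that recognizes only intact capsids could miss misassembled core, making it appear to have left a compartment. That matters mainly if the result is simply a loss of signal. Poorer recognition would not readily create new bright foci, and choosing an antibody against a linear epitope, suitable for immunofluorescence, largely removes the concern. Cells kept in tetracycline provide a useful check on its specificity.

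Seed both groups so that they are similarly confluent at fixation, and replace compound and DMSO with each medium change. Collect z-stacks with identical settings, chosen so that the foci do not saturate, and select fields using the Hoechst channel. Score the fraction of core-positive cells with foci, the number and size of foci, and the nuclear-to-cytoplasmic intensity ratio, in roughly 100 cells per condition per run. Treat the three experiments as the replicates. Describe any dimming as reduced staining, since the images alone do not measure degradation.

The straightforward reading holds. With matched vehicle and blind scoring, a consistent shift into foci would show that the compound redistributes core into aggregates in these cells, which is the cellular description you are after.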